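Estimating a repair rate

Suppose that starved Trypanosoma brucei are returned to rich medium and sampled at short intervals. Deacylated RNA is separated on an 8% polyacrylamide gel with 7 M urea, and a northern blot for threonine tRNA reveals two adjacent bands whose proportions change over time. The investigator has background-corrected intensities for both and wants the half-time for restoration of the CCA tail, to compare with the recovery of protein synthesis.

The fit depends on knowing which band lacks the tail. Assigning by length would make repair look like continued trimming, because in this system the tailless molecule, though three nucleotides shorter, forms the upper band.

Establish identity from the 3′ ends before fitting. In splinted adapter ligation requiring complete CCA, only the lower band should shift. Once this agrees with sequencing and the time course, calculate upper / (upper + lower) for each sample. The half-time is when this fraction has fallen halfway to its fed value. Other tRNAs need their own assignments.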